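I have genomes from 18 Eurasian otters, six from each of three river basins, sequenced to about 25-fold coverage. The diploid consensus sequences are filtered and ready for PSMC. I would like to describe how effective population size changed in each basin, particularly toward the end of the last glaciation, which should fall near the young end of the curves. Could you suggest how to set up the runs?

A single genome holds few recent coalescences, so its youngest size estimates are sensitive to how time is divided. One interval can shoot up and imitate a boom and crash. Splitting the first interval, the customary cure, may remove that peak in one otter and create one in another.

Run all 18 with `-p "4+25*2+4+6"`, `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`, changing nothing else. The unsplit run is essential because both split runs can share an artifact.

Overlay each otter's curves and divide each recent interval's size by that of its higher neighbor. Keep whichever pattern gives that animal the least extreme spike, or the unsplit one if all are clean. There is no validated cutoff. Leave broad rises alone, and call a spike present in all three unresolved.

Check that older history agrees across patterns and that otters from one basin look alike, then bootstrap the chosen runs. Report your rule, choices and alternative curves. Confirm basin differences under a shared pattern, cross-check with SMC++, and disregard roughly the last thousand generations.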